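Biological functions share components, so an alteration intended to remove one often harms another. Trypsinogen, for example, is activated by cutting off a leading segment. Replacing that segment with another protease's cleavage site reduces yield and activity, possibly because the original also assists folding. The new site is unfairly blamed.

In Legionella, deleting the adaptor IcmS is meant to reveal which proteins need it for export. In stationary phase, however, the mutant also destroys part of the export apparatus, so independent proteins look dependent. The mechanisms differ, but each experiment attributes a compound defect to a single cause.

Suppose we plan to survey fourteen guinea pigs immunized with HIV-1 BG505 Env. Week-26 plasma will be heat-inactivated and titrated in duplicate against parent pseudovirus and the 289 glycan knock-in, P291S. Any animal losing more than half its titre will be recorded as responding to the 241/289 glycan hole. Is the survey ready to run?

Once more, nothing tests what the alteration is supposed to leave intact, so collateral damage would be read as the intended effect. P291S stands where the adaptor deletion did, and antibodies to neighboring C3/V4 resemble the independent cargo. They too are blocked, and would be miscounted as hole responses.

The survey needs a wider panel, because P291S loss alone identifies no epitope. Run S241N, P291S and T465N separately, with individual removals of glycans 339, 363 and 392 and changes at 357–360 or 396. Include known hole antibodies and a broadly neutralizing control. S241N loss with C3/V4 mutants largely tolerated supports the hole, provided footprints exclude fusion-peptide antibodies. C3-region loss with 339/392 dependence and no S241N effect supports C3/V4. C3-region loss with T465N as the only sensitive knock-in tentatively supports C3/465. Record animals affected by P291S alone as unresolved.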